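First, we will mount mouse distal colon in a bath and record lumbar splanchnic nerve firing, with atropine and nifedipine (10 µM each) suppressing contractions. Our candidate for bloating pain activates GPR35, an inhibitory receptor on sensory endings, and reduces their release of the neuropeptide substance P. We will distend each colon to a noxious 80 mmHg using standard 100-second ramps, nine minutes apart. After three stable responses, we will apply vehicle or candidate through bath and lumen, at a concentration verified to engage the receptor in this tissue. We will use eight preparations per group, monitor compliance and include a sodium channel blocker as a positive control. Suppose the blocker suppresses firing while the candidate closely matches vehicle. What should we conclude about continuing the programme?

Splanchnic firing during a pressure ramp shows how strongly sensory endings respond to stretch in a relaxed, unsensitised colon. For that to predict relief of bloating pain, the firing must depend on the process the candidate inhibits, namely substance P release.

Poor exposure is an unlikely explanation for a null result, because the drug reaches both surfaces at a concentration known to engage GPR35. Rundown or altered wall stiffness is also unlikely to mislead, given stable baselines, vehicle controls and compliance monitoring. Eight preparations could miss a small effect, but a close match with reasonably narrow intervals would exclude a large one.

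The mechanism is the greater difficulty. Stretch opens mechanically gated channels in the endings and generates spikes without requiring peptide release. Substance P acts afterwards, contracting smooth muscle, promoting inflammation, sensitising nearby endings and strengthening transmission in the spinal cord. Here, nifedipine blocks the calcium entry needed for contraction, there is no circulation or spinal cord, and no sensitising stimulus is applied. Distension to 80 mmHg may release some peptide, but stable repeated responses suggest little accumulating sensitisation. The candidate could therefore suppress release completely and leave firing unchanged.

The sodium channel blocker does not resolve this. It stops spikes whatever their origin, so its success shows that the recording can detect inhibition, while revealing nothing about whether substance P contributes to the response.

The programme should continue to a test of its actual mechanism, since stopping here carries a substantial risk of discarding an active drug. The result would support, with fair confidence, only that the candidate does not reduce baseline mechanosensitivity under muscle paralysis. Repeat the comparison in colons sensitised by a peptide-releasing stimulus, such as a TRPA1 agonist, with atropine and nifedipine omitted. Include an NK1 receptor antagonist to establish that the extra firing depends on substance P. If that antagonist works and the candidate still matches vehicle, there would be good grounds to stop.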